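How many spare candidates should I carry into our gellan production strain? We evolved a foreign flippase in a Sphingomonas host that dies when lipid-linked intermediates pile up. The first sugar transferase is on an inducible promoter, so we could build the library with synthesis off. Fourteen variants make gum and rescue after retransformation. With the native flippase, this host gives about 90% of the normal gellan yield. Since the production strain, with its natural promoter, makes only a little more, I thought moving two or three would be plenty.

Move all fourteen, and be prepared to lose more than half. Your 90% describes a cell with a good flippase. It does not mean that a poor flippase faces just a tenth more burden in production. Your variants could be barely surviving already, and gum yield might hide a larger difference in precursor supply. There is little evidence on either mechanism or on typical losses, so test directly.

First compare each variant's gellan per cell mass, colony size and shape with both strains carrying the native flippase. Low yield is a warning.

The test that matters uses the natural transferase promoter. Give that strain an inducible native flippase elsewhere, and keep it on to avoid selecting suppressors while you swap each variant into the normal flippase locus. Preserve the promoter and ribosome-binding site. Spot serial dilutions with and without inducer, including native and unmutated foreign controls. Look for good colonies and an uninduced-to-induced count ratio near one.

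Finally, remove the backup gene from the winners to rule out leakage, and recheck gellan. Report that tally separately from your fourteen selection hits.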